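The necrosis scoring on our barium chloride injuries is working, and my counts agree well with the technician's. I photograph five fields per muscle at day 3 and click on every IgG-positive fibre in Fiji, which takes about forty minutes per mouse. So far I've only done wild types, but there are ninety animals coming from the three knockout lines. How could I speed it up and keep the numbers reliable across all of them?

I'd automate the counting and use your manually scored wild types to validate it.

1. Co-stain for laminin and nuclei, segment fibres with Cellpose, and measure size, shape and mean IgG per fibre in Fiji, shrinking each outline slightly to exclude interstitial signal.
2. Keep staining and exposure constant, and set the cutoff from each line's uninjured controls in each batch. Mix genotypes across batches.
3. Scan whole sections if possible, since barium chloride injury is patchy. Report percent positive fibres and positive area per mouse.
4. Before running everything, compare against blinded hand counts from three or four animals per line. Different fibre sizes or heavier infiltration can bias segmentation.
5. Glance at every overlay and recount a random tenth.

Also check that IgG still means necrosis in the knockouts. A mutation that makes membranes leaky can let IgG into surviving fibres, while slower macrophage clearance leaves more dead fibres at day 3. Hand counts would share both errors, so examine uninjured muscle and adjacent H&E sections from each line. Leakiness may appear only after injury, so look beyond the lesion for positive fibres with normal size and shape, peripheral nuclei and no surrounding infiltrate. If you find them, score them separately as leaky and check that region around day 6. Survivors should be full-sized and IgG-negative, with peripheral nuclei.

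If segmentation struggles in the most damaged regions, use IgG-positive area fraction from a QuPath pixel classifier for all animals, keeping any leaky zone separate.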